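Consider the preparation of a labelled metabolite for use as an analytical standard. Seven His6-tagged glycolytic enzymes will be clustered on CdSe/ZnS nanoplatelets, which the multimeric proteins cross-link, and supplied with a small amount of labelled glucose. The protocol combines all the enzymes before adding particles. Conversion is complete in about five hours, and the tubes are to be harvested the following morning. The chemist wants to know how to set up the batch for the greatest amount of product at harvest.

The way such clusters are assembled matters when the result depends on their speed. Adding enzymes to nanoplatelets in pathway order, about 10 minutes apart, gives higher flux than premixing, and reverse order gives lower flux. Results differ among laboratories, so someone measuring rates or stopping a reaction early would use pathway order and check the gain against a premixed control.

Here, however, conversion finishes many hours before harvest. The amount collected is set by the glucose supplied. Faster clusters would arrive at the same endpoint earlier in the evening, and the additional hour of assembly would buy no extra standard.

The ordinary protocol is therefore sufficient. Combine the enzymes in buffer, add the nanoplatelets and mix gently. Allow at least 3 hours at 4 °C in the dark for assembly, then add labelled glucose and cofactors in the usual amounts. Leave the reaction overnight and quantify the product as usual. For this batch, the chemist should keep the premix.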